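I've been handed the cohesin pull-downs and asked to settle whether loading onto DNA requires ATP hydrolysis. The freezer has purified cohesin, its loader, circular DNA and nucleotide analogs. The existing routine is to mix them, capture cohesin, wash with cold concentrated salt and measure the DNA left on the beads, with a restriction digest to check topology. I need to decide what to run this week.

What else could keep a circle on those beads? With hydrolysis blocked, cohesin and loader stall with DNA enclosed between the loader and Smc3, before it enters the main ring. Cold salt breaks the electrostatic grip but leaves the enclosure shut. Circles stay and linear molecules escape, so my digest would look convincing either way. I could wrongly conclude that hydrolysis is unnecessary.

I need prolonged warmth together with salt, which removes the intermediate and leaves most loaded cohesin bound. After the cold washes, I'll divide every sample equally in 500–750 mM NaCl, without nucleotide or analog. One portion gets 60 minutes at 32°C, and the other stays on ice. Then I'll save the supernatants, wash cold, rinse in low salt and elute.

My loading value is twice the warm portion's DNA divided by input, judged against no nucleotide. The iced portion gives total entrapment.

I'll confirm that cohesin stays on the beads, released DNA is intact, and cutting frees the surviving DNA. These conditions rest on limited fission yeast work, so I'll check by time course that my analog signal levels off while the ATP signal persists.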